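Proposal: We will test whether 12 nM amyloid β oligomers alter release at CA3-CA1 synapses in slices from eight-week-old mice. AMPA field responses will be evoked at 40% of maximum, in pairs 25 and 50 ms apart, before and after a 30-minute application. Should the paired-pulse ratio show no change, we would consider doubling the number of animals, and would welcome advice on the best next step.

Review: The design infers an upstream event from a downstream response, although the treatment can reach both. In such designs, two real effects may sum to nothing, and a larger sample cannot pull them apart.

At this dose, release may increase, which would lower the ratio. However, if the first pulse normally desensitizes AMPA receptors, and oligomers do so ahead of time, the ratio would be biased upward. You might spend twice the animals to reach a confident false negative. This mechanism awaits replication, and other labs' results on desensitization are mixed, so test it in your slices.

Please state that an unchanged ratio does not rule out altered release, which can go up at low doses and down at higher ones. Make FM1-43 unloading or pHluorin imaging the next step, as neither depends on postsynaptic receptors.

Add a supporting series with 100 µM cyclothiazide in both groups to block desensitization. Wait at least 10 minutes, check for population spikes, take baseline pairs, and repeat 30 minutes after adding oligomers or vehicle. Include time-matched slices without cyclothiazide to establish its own effect. A lower ratio with a larger first response would support increased release, but imaging should prevail in any disagreement.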